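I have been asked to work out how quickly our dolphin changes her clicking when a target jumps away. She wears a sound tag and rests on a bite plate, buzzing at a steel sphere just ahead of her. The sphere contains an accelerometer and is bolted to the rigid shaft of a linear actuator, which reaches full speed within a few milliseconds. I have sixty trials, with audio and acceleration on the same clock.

A hasty latency can come out much too long if the sensor registers motion before the echo changes. That happens with a sphere on a slack line, where tightening and rotation can take about 100 ms while giving the animal almost nothing to hear. On such a rig I would take time zero from the tag's echoes, at the point where target range turns from falling to rising.

This sphere, though, is bolted to a rigid shaft. It has no slack to take up and cannot swivel, so its first acceleration is the start of its retreat. Accelerometer onset is the right time zero, and I will use it.

First, I will mark the onset of the first acceleration transient in each trial.

Second, I will remove gravity and compute root-mean-square acceleration over the following 500 ms. Stronger movements tend to bring large responses sooner, so this figure belongs beside the latency.

Third, I will detect her clicks, mark the start of each buzz, and calculate the intervals between clicks. For each interval, I will note whether it is longer than the one before.

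Fourth, I will align the trials on accelerometer onset and divide the 500 ms on either side into 50 ms bins. Each bin gets the proportion of interval changes that are positive.

Fifth, I need a chance level, because intervals also vary in an undisturbed buzz. I will draw 1,000 random pairings of trials, use one trial's delay from buzz start to onset to place a false zero in the other's buzz, and recompute the proportions.

Finally, I will report the first bin after zero that exceeds chance as her latency, stating the bin width and that I timed it from the accelerometer.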